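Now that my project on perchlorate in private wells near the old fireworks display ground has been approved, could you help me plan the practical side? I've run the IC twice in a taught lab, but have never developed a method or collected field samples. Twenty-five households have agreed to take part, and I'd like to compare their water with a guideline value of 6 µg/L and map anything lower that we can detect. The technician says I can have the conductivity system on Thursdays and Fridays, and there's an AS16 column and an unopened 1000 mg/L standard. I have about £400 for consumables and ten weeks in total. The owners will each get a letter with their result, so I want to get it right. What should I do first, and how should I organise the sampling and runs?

First, prove you can measure 1 to 2 µg/L in real well water before sampling. Ask the technician to help, using EPA Method 314.0 as your guide.

1. In weeks 1 to 3, try a 1000 µL loop and 50 mM hydroxide at about 1.2 mL/min on a 4 mm AS16. Dilute the stock to 10 mg/L, then 100 µg/L, and make standards from 1 to 25 µg/L. Run seven low spikes in well water to set detection and reporting limits. With large injections, even ordinary chloride and sulfate levels can make small perchlorate peaks read low. This varies between labs, so check perchlorate-free well water spiked at 1 and 6 µg/L, aiming for 85 to 115% recovery. If it falls short, try 500 µL, then Ba/Ag/H cleanup cartridges.
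2. In weeks 4 to 6, sample untreated taps after flushing for five minutes. Filter through 0.2 µm PES into two new plastic bottles, leaving headspace, then refrigerate and analyse within 28 days. Record location, depth and conductivity, and include daily field blanks and three duplicates.
3. Calibrate on Thursdays and run samples through Friday, with a blank, check standard and spiked sample every ten. Spike salty samples individually, as they are likeliest to read low.
4. In weeks 7 and 8, resample anything above about 4.5 µg/L, since a reading just under 6 could be an exceedance. Reserve half your budget for outside LC-MS/MS confirmation, getting a quote now.
5. Use the last fortnight for maps and letters. Report low results as below your reporting limit, explain that only perchlorate was tested, and keep homes unidentifiable. Agree beforehand with your supervisor who promptly contacts owners and environmental health about exceedances.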